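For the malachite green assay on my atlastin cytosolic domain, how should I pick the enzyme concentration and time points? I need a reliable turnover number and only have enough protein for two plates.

Use the first plate to find the linear range and the second for replicates. Atlastin cytosolic domains typically turn over a few GTP per minute, so I'd centre the pilot on 1 µM enzyme with 500 µM GTP and 5 mM MgCl2 at 37 °C.

- On plate one, try 0.25, 0.5, 1 and 2 µM enzyme at 0, 2, 5, 10, 20 and 30 minutes. Run reactions in tubes and quench 20 µl samples into 60 µl of 20 mM EDTA. That series uses about 0.5 nmol of protein.

- On both plates, include 0 to 40 µM phosphate standards in matching quenched buffer and a time course without enzyme. Develop every well for the same time, because the acidic reagent hydrolyses GTP.

- On plate two, run three concentrations in triplicate, with five time points that stay linear and below 10% GTP consumption. Add one series at double the GTP to check saturation.

Divide each slope, corrected for dilution and background, by the monomer concentration. Atlastin must dimerise to hydrolyse efficiently, so turnover may fall at low enzyme concentrations. Report the plateau value, or an apparent turnover at a stated concentration if it is still rising.

Before thawing any protein, test your buffer and GTP with the reagent, since contaminating phosphate is the easiest way to lose a plate.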